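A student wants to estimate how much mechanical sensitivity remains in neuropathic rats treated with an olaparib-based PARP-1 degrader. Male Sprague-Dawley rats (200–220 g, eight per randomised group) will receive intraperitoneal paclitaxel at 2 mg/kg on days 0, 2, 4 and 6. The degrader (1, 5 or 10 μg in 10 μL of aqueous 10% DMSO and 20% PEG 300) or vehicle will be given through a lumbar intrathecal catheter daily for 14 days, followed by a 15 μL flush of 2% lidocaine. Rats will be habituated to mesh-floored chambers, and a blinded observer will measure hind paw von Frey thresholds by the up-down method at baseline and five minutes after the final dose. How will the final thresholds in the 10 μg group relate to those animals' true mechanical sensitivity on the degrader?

The final thresholds will be artificially high, probably at or near the test's cutoff, so they will greatly understate the sensitivity that remains on the degrader.

The cause is the flush. Fifteen microlitres of 2% lidocaine contains 300 μg, and even allowing for catheter dead space, this is the sort of dose used to confirm lumbar placement by briefly paralysing the hind limbs. The block begins within about a minute and lasts roughly 10–30 minutes, so testing at five minutes measures spinal anaesthesia. Vehicle rats will be blocked too, but comparing against them cannot recover the drug effect when both groups are near the ceiling.

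The degrader might itself impair movement and slow withdrawal, but nothing here suggests that it does, and the lidocaine would raise thresholds regardless.

The student should flush with sterile saline and confine lidocaine to a placement check several days before baseline testing. Thresholds can then be compared with the vehicle group and each rat's pre-paclitaxel baseline to estimate the remaining hypersensitivity.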